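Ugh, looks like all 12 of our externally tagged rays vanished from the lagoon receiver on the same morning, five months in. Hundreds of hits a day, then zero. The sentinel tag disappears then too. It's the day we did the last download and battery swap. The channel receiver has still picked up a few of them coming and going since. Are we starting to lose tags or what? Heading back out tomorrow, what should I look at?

Your tags are very probably fine, and the problem is the lagoon receiver. Shedding wouldn't silence twelve rays and the sentinel on one morning, and the channel detections show that at least some tags are still on swimming animals.

My best bet is that it never resumed recording after the service, either because logging wasn't restarted or because the new battery is loose, flat or wrongly fitted. Next is a flood from a pinched or dirty O-ring. After that, it may have gone back unable to hear, with the hydrophone covered, damaged or pointing into sediment, or the mooring shifted behind an obstruction.

Tonight, check that you actually have a file downloaded after that visit. If the swap was your last lagoon download, the record simply ends there and nothing may be wrong. If you have later data, check that your import includes the new deployment, with the right serial number and dates.

Tomorrow, look at its position and status light before disturbing it, then download before resetting anything. No logs since the swap points to power or initialisation, so fit a meter-checked battery and restart it. Continuing logs with almost no pings suggest a blocked or dead hydrophone. Hold a test tag beside it in the water: if that registers, fix the mounting or location, and if it doesn't, swap the receiver. If you suspect flooding, open it cautiously, pointed away from faces, because a wet lithium battery can pressurise the housing. The manufacturer may still recover the data.

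Take a spare receiver already running, plus batteries, O-rings, grease and the laptop, and confirm that the sentinel is being logged from the final position before you leave. Mark any gap as receiver downtime so it isn't analysed as the rays being absent.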